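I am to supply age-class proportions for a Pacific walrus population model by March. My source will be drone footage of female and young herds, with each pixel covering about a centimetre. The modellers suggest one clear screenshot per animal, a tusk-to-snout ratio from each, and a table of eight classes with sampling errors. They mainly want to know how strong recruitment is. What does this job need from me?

Above all, I need to go through many frames per walrus and measure the most perpendicular view. With one acceptable screenshot, about a third of my assignments would change on an equal or better frame. Those starting at 4–15 years would tend to be too young, presumably because a tusk angled away looks short. Sampling errors won't cover that, and the model could mistake it for recruitment.

Next I'll ask whether the model can take 0–2, 3–5 and 6+ years. That costs juvenile detail, but only about one assignment in twenty then depends on the frame. I should also tell the modellers that ratios for 4–5 and 6–9 year olds overlap by about half, however good the view.

Pooling screenshots could still pad the middle group. Something like three in ten placed there move to 6+, a figure too rough to use as a correction. I can log first and best frames to see our own rate.

I'll budget for the full search and deliver three pooled proportions.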